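Dear Tomas,

Anyone screening sugars for protein binding would assume that a sugar verified to be on the plate has had a fair trial. Yet the same sugar can bind when attached to albumin and seem inactive on polyacrylamide, possibly because the carrier alters access to it. A real ligand gets crossed off.

Malaria immunologists face something related. Antibodies can make white cells swallow live parasites at doses too low to work on beads bearing the parasite's coat protein, perhaps because the dense natural coat holds antibody better, though handling may contribute. In both fields, having the right molecule present doesn't ensure that it is presented in a form that works well.

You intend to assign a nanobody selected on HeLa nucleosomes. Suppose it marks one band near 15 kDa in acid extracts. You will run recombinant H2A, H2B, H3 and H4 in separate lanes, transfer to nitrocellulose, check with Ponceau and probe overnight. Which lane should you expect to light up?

Possibly none. Your solitary histones correspond to the beads or the unhelpful carrier, and Ponceau, like a coating check, shows only that material is there. If the nanobody recognises a surface formed by partners, you would reject the right proteins. Unlike the beads, though, these lanes may need a missing component, so don't count on more antibody to rescue them.

The extract's single band is no guarantee of an epitope on a single chain. A nanobody can produce it while binding the H2A–H2B dimer and neither member, probably because overlapping histones pair up as SDS leaves the membrane. Add equimolar H2A–H2B and H3–H4 lanes, with each histone at the same load as in its own lane, and keep your original gel conditions. Should only a pair react, incubate strips of each member with its soluble partner or buffer, wash and probe. Only partner-treated strips should respond. Then compare singles and complexes by ELISA.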